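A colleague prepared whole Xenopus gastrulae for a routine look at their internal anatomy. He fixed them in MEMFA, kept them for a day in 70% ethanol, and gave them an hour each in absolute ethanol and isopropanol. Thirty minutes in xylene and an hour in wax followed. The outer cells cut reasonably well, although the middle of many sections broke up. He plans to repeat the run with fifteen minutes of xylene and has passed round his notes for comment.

I would change the time in the opposite direction. Although xylene has a reputation for making tissue brittle, yolky early embryos are reported to section better after prolonged clearing. His broken centres may contain alcohol that kept the wax out. He should keep the ethanol and isopropanol steps, clear in pure xylene overnight for 12–16 hours, and then infiltrate for one hour at 65°C. This advice rests on one laboratory's qualitative experience, so he should try it on spare embryos and see whether the yolk stays in the sections.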